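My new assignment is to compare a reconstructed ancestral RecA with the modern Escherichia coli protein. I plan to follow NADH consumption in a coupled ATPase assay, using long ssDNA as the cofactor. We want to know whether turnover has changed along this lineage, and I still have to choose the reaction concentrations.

Generous DNA seems safe, but with human RAD51 it depresses wild-type hydrolysis and can erase an almost twofold difference. I should find out whether RecA does likewise.

I'll try 0, 1.5, 3, 6 and 30 nucleotides per protomer with 2 μM protein, 1 mM ATP and minimal, matched DNA storage buffer, extending the range if rates keep rising. Coinciding peaks wouldn't establish equal affinity, so that claim needs a binding assay.

I'll plan on 3 nucleotides per protomer and move to modern RecA's optimum if the titration puts it elsewhere.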